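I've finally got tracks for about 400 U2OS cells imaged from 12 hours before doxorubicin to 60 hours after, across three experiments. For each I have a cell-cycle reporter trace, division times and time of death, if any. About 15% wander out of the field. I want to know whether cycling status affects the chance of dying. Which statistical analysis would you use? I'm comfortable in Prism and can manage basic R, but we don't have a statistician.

I'd use Kaplan-Meier curves and a Cox regression, which account for when cells die and let you keep those that wander off.

1. For the main comparison, classify each cell as cycling or non-cycling using only the 12 hours before treatment. Using later behaviour here biases the result, because cells must survive to divide and doxorubicin itself causes arrest.
2. Make one row per cell present at drug addition, which is time zero. If it later divides, follow one randomly chosen daughter.
3. Record time to death with event = 1. Censor the rest (event = 0) when they leave the field or at 60 hours.
4. Plot the curves in Prism, pooled and per experiment, to check that the effect repeats.
5. In R's survival package, run `fit <- coxph(Surv(time, event) ~ cycling + strata(experiment), data = d)`. Add `cluster(family)` to the formula if you have sisters from pretreatment divisions.
6. Report the hazard ratio and 95% confidence interval from `summary(fit)`, and check proportional hazards with `cox.zph(fit)`. If that clearly fails, report survival at a fixed time, such as 48 hours.

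Allow roughly ten deaths per predictor, and check whether one group leaves the field more often, since censoring assumes leaving is unrelated to death risk.

Stress can push cycling cells into quiescence, and if they then survive better, this comparison can hide a protective effect. That may not apply to U2OS, so count how many switch in your traces, ignoring reporter drops just before death. If many do, classify survivors at a fixed time after most switches, say 24 hours, as already non-cycling, newly non-cycling or still cycling, and analyse only subsequent deaths. Keep G2-arrested cells separate if your reporter allows.

If few cells start out non-cycling, as is common in U2OS, compare G1 with S/G2 at drug addition.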